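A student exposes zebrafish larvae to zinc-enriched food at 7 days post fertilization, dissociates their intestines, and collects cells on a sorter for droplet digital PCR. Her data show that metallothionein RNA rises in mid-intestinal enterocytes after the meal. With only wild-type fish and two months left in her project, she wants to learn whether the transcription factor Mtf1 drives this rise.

**1. How can she reduce Mtf1 at the right time?**

She should immerse day 6 larvae in 20 µM splice-blocking morpholino, feed the zinc 24 hours later, and keep the oligo present until harvest. Siblings receive a matched control. Injecting eggs would leave too little activity a week later.

**2. Why does this work without a delivery reagent?**

Specialized mid-intestinal enterocytes continually engulf fluid from the lumen. Endosomal trapping is incomplete, so enough morpholino finds its RNA to cause partial knockdown. She should not expect this in the anterior gut or other organs.

**3. What should she measure before drawing a conclusion?**

Using fluorescein-tagged oligos, she should pool 50–100 intestines per sample and sort the labelled cells, so that untreated tissue cannot hide the effect. She should then compare correctly spliced mtf1 and metallothionein induction against tagged controls. The approach is only lightly validated, so she also needs an independent oligo, a dose response and a microsphere feeding check. Continued induction could simply reflect leftover Mtf1.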